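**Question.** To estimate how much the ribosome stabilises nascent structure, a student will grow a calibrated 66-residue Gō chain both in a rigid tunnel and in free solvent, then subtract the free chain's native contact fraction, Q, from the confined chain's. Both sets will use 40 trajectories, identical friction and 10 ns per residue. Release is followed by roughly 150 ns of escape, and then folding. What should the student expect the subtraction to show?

**Model answer.** The same supply rate is being applied to an enclosed system and an open one. Material added quickly can disperse in the open but may back up between walls, so matching the rates need not cancel their effects.

Only the confined chain must clear a tunnel, and it gains fifteen residues per escape time. Its Q is likely to be artificially high, apparently from residues piling up. The difference will therefore probably be more positive, or less negative, than confinement alone warrants, and the student could credit the ribosome with stabilisation caused by hurried growth.

Late folding offers no protection, because additions must be spaced for transport through the tunnel too. Before subtracting, repeat the runs at 100 ns and compare mean Q, with uncertainties, length by length. If the tunnel values fall, check 100 against 1,000 ns. Halting growth is a further test, since contacts due to a pile-up should fade while stable ones persist. Subtract only at an interval where both sets match their tenfold slower profiles.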